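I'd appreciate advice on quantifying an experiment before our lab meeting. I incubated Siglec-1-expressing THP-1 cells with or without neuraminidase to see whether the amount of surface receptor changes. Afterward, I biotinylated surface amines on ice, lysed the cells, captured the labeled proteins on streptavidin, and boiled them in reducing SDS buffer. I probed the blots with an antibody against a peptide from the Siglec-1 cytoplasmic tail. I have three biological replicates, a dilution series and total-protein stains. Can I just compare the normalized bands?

Yes, ordinary densitometry will answer your question. Neuraminidase complicates Siglec-1 measurements when intact cells are stained with a clone such as 7-239. There, the cell's own sialic acids restrict antibody access, and removing them can imitate upregulation. Your antibody meets a cytoplasmic peptide on denatured protein that has been separated from its membrane neighbors, so that masking cannot affect detection.

1. Use the dilution series to confirm that your bands fall within the linear range.
2. Integrate each whole Siglec-1 band and subtract local background. Allow for a small mobility shift, since desialylation can alter how glycoproteins migrate.
3. Divide each value by the total-protein signal in its lane.
4. Divide the normalized treated value by its paired untreated value from the same blot.
5. Show all three ratios, with their geometric mean and a confidence interval calculated from the log ratios.

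You can present a consistent difference as a change in surface receptor amount. Ratios near one indicate similar amounts, within the precision of your blots.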